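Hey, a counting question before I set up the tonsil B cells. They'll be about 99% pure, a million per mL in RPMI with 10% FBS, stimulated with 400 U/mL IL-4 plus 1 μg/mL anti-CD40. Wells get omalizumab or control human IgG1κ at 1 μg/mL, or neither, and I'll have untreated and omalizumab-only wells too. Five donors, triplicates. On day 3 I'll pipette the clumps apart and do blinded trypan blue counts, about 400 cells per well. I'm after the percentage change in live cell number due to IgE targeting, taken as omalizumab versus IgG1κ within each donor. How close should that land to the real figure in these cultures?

B cells do carry FcγRIIb, so I wondered about an Fc effect. But 1 μg/mL is about 7 nM, far below the micromolar levels at which monomeric IgG1 binds it well, and your IgG1κ control has the same Fc at the same dose. Any extra engagement after binding IgE is part of IgE targeting.

That leaves sampling error. Counting 400 cells gives about 5% per well, 4% on a ratio of triplicates, and 2% across five donors. With pipetting variation added, expect an essentially unbiased estimate within roughly five percentage points of the real figure for these cultures, and somewhat wider limits when generalising to other donors.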